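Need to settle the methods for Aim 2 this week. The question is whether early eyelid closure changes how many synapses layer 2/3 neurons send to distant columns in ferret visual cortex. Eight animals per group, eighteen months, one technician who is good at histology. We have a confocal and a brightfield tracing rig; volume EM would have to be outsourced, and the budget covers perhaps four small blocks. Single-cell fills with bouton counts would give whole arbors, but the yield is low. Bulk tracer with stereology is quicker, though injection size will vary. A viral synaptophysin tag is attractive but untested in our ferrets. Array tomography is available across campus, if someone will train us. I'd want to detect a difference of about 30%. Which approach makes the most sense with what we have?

I'd use small bulk tracer injections with stereological bouton counts, and spend the four EM blocks checking that those boutons are synapses. That suits your technician and is the option most likely to finish sixteen animals in eighteen months.

Iontophorese 10% BDA (10 kDa) into layer 2/3 at a matched retinotopic position, starting around 5 µA, seven seconds on and off, for ten minutes. Count blind with the optical fractionator beyond a preset distance, say 500 µm from the injection edge. To handle injection size, divide by the number of labelled somata at the site, and also report boutons per axon length and the distant fraction of all boutons. Exclude injections reaching layer 4, and watch for retrogradely filled cells, whose collaterals contaminate counts.

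Tally swellings in branched clusters and on straight linking segments separately, with a fixed size threshold. In cat V1, nearly all cluster boutons form synapses, but only about half of linking swellings do, as the rest hold mitochondria without vesicles. If eyelid closure changes the mix, a pooled count could mislead. Provisionally multiply cluster counts by 1 and linking counts by 0.55. Ferrets may differ, so check that your conclusion holds with linking factors spanning at least 0.4 to 0.7.

Power is the main risk. Eight per group gives about 80% power for a 30% difference only if the between-animal coefficient of variation is 20% or less. At 30%, you'd need about seventeen per group. Spend the first three months on three or four pilot animals for a rough estimate, count around 200 to 300 boutons per injection, and average two injections per animal if their fields can be kept separate.

Send two EM blocks per group, from different animals, covering both clusters and linking segments, and reserve glutaraldehyde-fixed, detergent-free sections for them. That will reveal a gross mismatch between boutons and synapses, though not a subtle group difference.

If somata are uncountable in the pilot, shrink the injections or switch to juxtacellular labelling of a few cells. Full single-cell reconstructions are better for arbor shape but too slow as your main measure. Try the virus in a pilot animal without making the aim depend on it, and take up array tomography only if EM shows that boutons are a poor proxy.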